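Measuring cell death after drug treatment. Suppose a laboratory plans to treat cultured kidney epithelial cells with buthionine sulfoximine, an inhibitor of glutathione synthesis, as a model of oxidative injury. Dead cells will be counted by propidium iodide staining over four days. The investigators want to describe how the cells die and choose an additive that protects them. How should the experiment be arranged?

Test whether vitamin E rescues the cells before calling their death ferroptosis. Although GPX4 needs glutathione to remove lipid hydroperoxides, losing glutathione does not always kill by that route. Cultured human pancreatic cancer cells lacking GCLC die partly through caspases and are not saved by vitamin E. Fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol largely protects them. Laboratories obtain differing results, however, and the route after acute drug treatment of kidney cells should be treated as unsettled.

Divide inhibitor-treated cultures among no additive, 10 µM vitamin E, and the glutathione and β-mercaptoethanol mixture, which is only a candidate remedy here. Include untreated cells, and verify the vitamin's activity on a ferroptosis-positive control such as an xCT knockout. Read propidium iodide at 72–96 hours and measure lipid peroxidation with BODIPY C11 before the cells are lost.

Ferroptosis predicts both increased peroxidation and vitamin E rescue. Report it only when both appear, and adopt the additive that brings death closest to the untreated level.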